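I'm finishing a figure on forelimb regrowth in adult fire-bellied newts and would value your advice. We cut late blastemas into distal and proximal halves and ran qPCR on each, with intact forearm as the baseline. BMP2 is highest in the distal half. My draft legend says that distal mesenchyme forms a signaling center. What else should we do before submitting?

Check red cells before crediting mesenchyme. Newt erythrocytes are nucleated, express BMP2 and clump in distal blastema vessels, so they could produce your gradient. Results vary among labs, which makes your own test essential.

Measure BMP2 in whole blood beside your tissues. If it appears, repeat on purified erythrocytes, including reactions without reverse transcriptase. Above all, hybridize stage-matched sections for BMP2 RNA, marking erythrocytes and vessel walls and controlling for autofluorescence. Until then, the legend should describe enrichment in distal tissue, with accumulated erythrocytes and resident cells both possible sources.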